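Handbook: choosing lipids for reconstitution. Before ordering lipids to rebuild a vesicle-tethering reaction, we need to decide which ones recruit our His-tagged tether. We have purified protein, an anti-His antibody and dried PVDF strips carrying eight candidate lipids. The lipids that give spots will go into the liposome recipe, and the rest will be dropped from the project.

1. Mix the tether at 1–5 µg/mL into fresh 3% BSA in PBS with 0.1% Tween 20.
2. Add the dry strip without pre-blocking, and rock for 1.5 hours at room temperature. Blocker applied first can weaken or erase binding, possibly by covering head groups, so you could drop a lipid the tether needs. Added together, the tether can compete while BSA coats the membrane.
3. Wash and detect. Evidence for this order is limited, so try both before excluding a lipid, and confirm hits by liposome sedimentation.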